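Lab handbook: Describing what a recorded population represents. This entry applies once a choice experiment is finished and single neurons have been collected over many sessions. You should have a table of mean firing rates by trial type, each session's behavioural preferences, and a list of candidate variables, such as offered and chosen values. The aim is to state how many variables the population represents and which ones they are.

Most people would cluster responses, label each by its nearest candidate, and keep the subset with the highest adjusted mutual information (AMI) between clusters and labels. That tends to undercount.

1. Inspect candidate correlations and preference drift, because both can merge real clusters.
2. Set the count by regression, adding variables while each explains at least another 5% of responses, because AMI can penalise real additions.
3. Take the highest-AMI subset of that size, since AMI remains useful for ranking.
4. Simulate known variables under your conditions, because the shortfall, perhaps half, is poorly established.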